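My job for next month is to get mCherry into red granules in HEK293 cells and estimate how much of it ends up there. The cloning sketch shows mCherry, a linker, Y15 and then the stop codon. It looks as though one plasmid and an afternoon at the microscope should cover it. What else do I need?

I need a different layout and a second plasmid. Fluorescent fusions that terminate in Y15 assemble poorly. That is known for superfolder GFP, so for mCherry I'll start with the whole tag in front, then a short glycine linker, mCherry and HA, and check assembly.

Even then I should expect diffuse red, because mCherry is a monomer. Granules call for a scaffold, so I'll co-express Y15-tagged tetrameric Azami-Green. Somewhat under half of the red should be recruited, with wide variation. I'll estimate that as background-corrected red intensity in granules divided by the whole-cell total.

I can't call the remainder unassembled from its appearance. In cells without scaffold, I'll compare anisotropy against untagged mCherry and a central-proline tag mutant. After subtracting untransfected background from both polarizations, r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G correcting detector bias between the parallel and perpendicular channels. A drop means small clusters, while no drop sends me back to the construct, expression and integrity. Co-precipitating red with green will confirm association.

I'll redraw the sketch and order both fusions.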